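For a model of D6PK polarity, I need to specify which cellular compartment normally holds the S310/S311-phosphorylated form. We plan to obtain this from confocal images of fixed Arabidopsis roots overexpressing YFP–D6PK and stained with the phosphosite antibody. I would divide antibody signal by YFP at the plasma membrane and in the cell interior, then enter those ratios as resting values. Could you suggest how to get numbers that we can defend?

A quick analysis would set membrane phosphorylation to zero, or blame the antibody, on the strength of blank cell edges. In these roots, untreated wild type is unstained at the plasma membrane, although the SSDD mimic stains there and internalized wild type stains after brefeldin A (BFA).

Begin by validating the staining. Apply 10 µM BFA for 30 minutes, with a mock control and identically treated d6pk d6pkl1 d6pkl2 seedlings. Look for internal signal following YFP in treated wild type and no gain in the knockout, and confirm phosphate dependence on a blot.

Do not enter the BFA ratios as resting values either. The drug might capture an existing transient pool, but it is unsettled whether the phosphorylation instead develops during treatment.

For the location, prepare membrane and soluble fractions from mock- and BFA-treated roots with phosphatase inhibitors. Probe each for phosphosite and tag, and test the bands for phosphatase sensitivity. Assign a resting pool to a fraction only if such a band is present without BFA. Until then, leave that location as a free parameter in your model.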